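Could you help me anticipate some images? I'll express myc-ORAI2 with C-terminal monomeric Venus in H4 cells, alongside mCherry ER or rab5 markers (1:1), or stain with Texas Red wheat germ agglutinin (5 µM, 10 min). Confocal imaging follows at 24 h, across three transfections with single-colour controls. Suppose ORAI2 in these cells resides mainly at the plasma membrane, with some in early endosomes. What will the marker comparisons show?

Let's draw a cell with a Venus outline and a few spots inside, then ask whether our methods would change that picture. Both ends of ORAI2 face the cytosol, so C-terminal Venus stays outside the acidic endosome lumen and should remain fluorescent. Its monomeric form also makes tag-driven clustering unlikely.

Could overexpression put ORAI2 in the ER? At 24 hours some newly made protein will be passing through, and the brightest cells may accumulate it. To reverse our reading, that pool would have to rival the surface signal, which is unlikely in moderately expressing cells given our premise. Likewise, extra rab5 can enlarge early endosomes, but should not relocate most of the channel. Where the cell is very thin, surface and ER signals can blur together, so we should compare their patterns in sections through the cell body.

What about the wheat germ agglutinin? At 5 µM it is a generous dose, and warm, live cells can internalise some within ten minutes. That could add a few red puncta, but the surface should still dominate. Staining cold, or after fixation without permeabilisation, minimises this. Texas Red and mCherry are in separate samples, and our single-colour controls will check for bleed-through with Venus.

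So we expect strong overlap with wheat germ agglutinin along the cell outline and protrusions, with a sheet of signal in sections near the coverslip. With rab5 we expect partial overlap: some internal Venus puncta will coincide with red endosomes, while the surface signal remains unmatched and some endosomes lack ORAI2. With the ER marker we expect little true overlap, with Venus generally not tracing the tubular network or nuclear envelope. Whole-cell correlation should be highest for wheat germ agglutinin, and scoring individual puncta will show the smaller endosomal pool best.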